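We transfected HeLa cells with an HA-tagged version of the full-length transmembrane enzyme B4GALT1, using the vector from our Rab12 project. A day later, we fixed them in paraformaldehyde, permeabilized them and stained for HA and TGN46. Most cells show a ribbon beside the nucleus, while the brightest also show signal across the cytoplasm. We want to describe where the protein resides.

The transmembrane anchor settles the preparation. Fixation preserves both soluble and bound molecules, so an image is their sum. For overexpressed Rab12, tagged at either end, the soluble term can hide the Golgi, which calls for washing it out with cold digitonin before fixing. That remedy varies between labs and needs checking against unextracted cells.

For a membrane-spanning enzyme, the cytosolic term is essentially zero. Your images therefore already show membranes, so keep direct fixation and compare HA with TGN46. The widespread signal probably reflects excess enzyme in the endoplasmic reticulum, which a calnexin stain can test.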